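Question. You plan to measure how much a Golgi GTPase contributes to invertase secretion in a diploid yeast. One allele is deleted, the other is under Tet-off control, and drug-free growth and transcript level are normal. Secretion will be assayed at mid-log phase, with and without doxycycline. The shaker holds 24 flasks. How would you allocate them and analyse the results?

Model answer. Allocation depends on the denominator, which in this plan is itself a manipulated sample. If preparing a reference inflicts some of the damage under study, dividing by it pulls the ratio towards one. In protein toxicity assays, for instance, a supposedly harmless fluorescent tag can kill vulnerable cells, so normalising to it conceals their vulnerability.

Our equivalent is the drug-free strain, which lacks one allele and native regulation. If it secretes poorly, twelve flasks per condition would give a precise underestimate of the GTPase's role.

Normal growth and transcript do not exclude partial loss of function. I would therefore assay the wild-type parent, the conditional strain and a native-promoter add-back, each with and without doxycycline, using four independent cultures per group. Calling wild-type secretion W, untreated conditional secretion U and repressed secretion R, I would examine U/W first and check that the add-back corrects any deficit. I would then report R/U and the total, R/W, correcting R for any drug effect on the parent.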